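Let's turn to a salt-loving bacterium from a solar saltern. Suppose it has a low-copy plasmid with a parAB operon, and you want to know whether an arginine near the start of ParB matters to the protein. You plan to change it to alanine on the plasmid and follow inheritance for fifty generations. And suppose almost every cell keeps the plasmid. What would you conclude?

You can conclude that the plasmid tolerates the change. Whether the protein is normal is still open, and here is why. In E. coli mini-F, a SopB that stimulates its partner ATPase poorly supports nearly normal inheritance from its native locus. Express the same operon from another plasmid, at around ten times the normal level, and loss goes up hundreds of times. Wild type stays stable either way.

We can't take that behavior for granted in a saltern organism, so we build in a check. Put parAB on a compatible vector, leave just the centromere as the test plasmid's partition element, drop selection for that plasmid and measure loss per generation. Wild type should keep it fully stable, and a known weak allele should stand out more than it does at the native locus. If either fails, measure the proteins and try tuning expression first.

When both controls pass, judge your arginine by its two-plasmid loss against wild type, and keep the fifty-generation result as your measure of natural stability.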